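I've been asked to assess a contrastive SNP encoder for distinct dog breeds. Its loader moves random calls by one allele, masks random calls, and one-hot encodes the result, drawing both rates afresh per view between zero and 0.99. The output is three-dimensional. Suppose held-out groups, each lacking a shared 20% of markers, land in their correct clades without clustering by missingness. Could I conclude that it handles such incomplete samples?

Masked training pairs make me pause, because marked gaps can leave the remaining data perfectly trustworthy. A network then probably matches views by individual fingerprint. With masking alone, new dogs are misclassified about four times as often as with allele flipping, and heavier masking is no cure.

But that shortcut needs the visible calls to be exact. This loader has already changed alleles, without flagging them, before it masks anything. Flipping with masking as a supplement is the combination that works for distinct breeds.

I could therefore take the result at face value: the encoder places new dogs from these breeds despite that much missing data. I'd credit the training recipe as a whole and leave the loader as it is.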